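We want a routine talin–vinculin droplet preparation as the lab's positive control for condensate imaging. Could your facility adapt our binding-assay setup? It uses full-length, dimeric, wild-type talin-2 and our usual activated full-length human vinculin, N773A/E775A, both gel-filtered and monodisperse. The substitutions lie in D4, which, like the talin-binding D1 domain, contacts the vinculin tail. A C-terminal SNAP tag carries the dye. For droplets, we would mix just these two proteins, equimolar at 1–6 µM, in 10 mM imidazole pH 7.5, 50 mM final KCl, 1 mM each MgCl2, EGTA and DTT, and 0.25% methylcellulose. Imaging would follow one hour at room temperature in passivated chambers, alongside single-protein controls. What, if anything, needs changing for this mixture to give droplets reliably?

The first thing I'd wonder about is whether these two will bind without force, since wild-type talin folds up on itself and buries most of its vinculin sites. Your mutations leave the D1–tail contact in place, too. That contact is on the very domain talin has to bind, so what matters is whether half-released vinculin is open enough when nothing else is helping. There is no force, membrane, actin or integrin here to open either partner. A binding assay can register a small fraction of complexes, while droplets need enough of them to join into a network. Calling the mutant activated doesn't guarantee that.

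I couldn't tell you from the structure where the threshold lies. The experimental evidence, though there isn't much of it, indicates that N773A/E775A gives essentially no droplets with wild-type talin-2 in this kind of buffer, and that both head–tail contacts have to be disrupted. Isolated D1 doesn't do the job either, probably because it binds talin without connecting the dimers.

So I'd change the vinculin. Keep it full length with its SNAP tag, and add K944Q, R945Q and K1061Q in the tail to your two existing substitutions. Leave the talin, buffer and one-hour incubation as they are. Run the 1–6 µM series once with the old and new mutants side by side, which will show whether the extra substitutions make the difference. Then adopt a concentration that comfortably gives round, fusing droplets.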